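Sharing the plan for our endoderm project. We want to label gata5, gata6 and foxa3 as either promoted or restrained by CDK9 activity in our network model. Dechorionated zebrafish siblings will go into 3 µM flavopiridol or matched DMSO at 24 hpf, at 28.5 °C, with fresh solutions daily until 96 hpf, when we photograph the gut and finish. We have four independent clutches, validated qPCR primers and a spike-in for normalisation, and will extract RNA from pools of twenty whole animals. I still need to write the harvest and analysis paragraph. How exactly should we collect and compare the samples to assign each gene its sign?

The tempting harvest is at 96 hpf, alongside the photographs, so I'll start with what that would measure. Three days of flavopiridol covers most of gut, liver and pancreas growth, and a smaller gut would lower these transcripts in whole animals even if expression per cell were unchanged. Both gata5 and gata6 also report on the heart. Your spike-in handles a global fall in RNA if added per animal, and four clutches give reasonable replication, but neither corrects for tissue composition.

Would one early harvest solve it? Only partly. Elongation is blocked quickly once the drug gets in, but existing mRNA takes time to decay, so a dependent gene could look unaffected. Later, loss of short-lived repressors or compensatory release of CDK9 from its inactive complex could push the same gene above control. Daily dosing doesn't prevent that feedback. I can't say these genes will reverse, but the risk is real enough that a single time point could give you the wrong sign.

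I would therefore collect separate pools of twenty at 24 hpf, then at 1, 2, 4, 8, 24 and 72 hours of exposure, with DMSO siblings from each clutch at every time. Add a fixed amount of spike-in at lysis, treat with DNase, and measure intronic signal alongside mature mRNA to follow transcription more closely. Calculate treated versus DMSO log ratios within each clutch, and fit treatment, time and their interaction, with clutch as a block.

Assign the sign from the intronic response over a prespecified window of 1 to 4 hours: promoted if it falls, restrained if it rises, and unresolved if the confidence interval spans zero or the direction changes. Report later reversals separately, and enter the edges as inferred from flavopiridol, since it also inhibits other CDKs.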